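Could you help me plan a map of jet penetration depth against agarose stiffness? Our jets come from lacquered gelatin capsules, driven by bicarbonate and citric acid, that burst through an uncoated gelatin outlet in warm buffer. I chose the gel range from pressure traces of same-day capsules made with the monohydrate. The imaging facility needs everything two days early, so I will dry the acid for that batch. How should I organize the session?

First, drop the drying step, or your gels may receive under half the pressure you chose them for. The acid's water speeds gas production, and a slower charge apparently gives the wet outlet longer to weaken.

Build with monohydrate at 15–19% relative humidity, heat-seal in foil in that atmosphere, and deliver at room temperature without desiccant. Allow longer recordings, since stored capsules fire later.

This approach has had little testing, so measure burst pressure in at least five delivered capsules. Shoot your gel series once those agree with your same-day traces.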